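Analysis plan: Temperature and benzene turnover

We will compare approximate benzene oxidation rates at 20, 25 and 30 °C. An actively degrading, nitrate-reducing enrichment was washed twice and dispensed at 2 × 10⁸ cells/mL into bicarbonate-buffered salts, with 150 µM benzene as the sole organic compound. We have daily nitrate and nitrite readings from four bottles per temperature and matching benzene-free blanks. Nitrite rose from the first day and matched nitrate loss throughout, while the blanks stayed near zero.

We will estimate benzene oxidation from nitrite using the usual stoichiometry. That conversion fails when a heavily diluted community grows on other donors, apparently including vitamins, before its benzene degraders become active. These suspensions are dense and already active, and their medium offers no organic additives. The flat blanks agree, so no initial phase needs to be excluded.

1. We will subtract each bottle's starting nitrite from its later readings, then subtract any small change in the matching blanks. This gives net nitrite formed.
2. We will tabulate nitrate loss beside those values. Their one-for-one agreement shows that nitrite is accumulating without appreciable further reduction, so each nitrite represents two electrons.
3. We will divide net nitrite by 15, because complete oxidation of benzene releases 30 electrons. We will also divide by 10 to allow for biomass and report both values. For example, 0.6 mM nitrite would correspond to about 40–60 µM benzene.
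4. We will fit estimated consumption against time for each bottle, beginning with the first reading and using the linear portion. Any final plateau will be left out, since it would lower the slope without describing the initial rate.
5. We will treat the bottle as the unit of replication and report the mean rate and its 95% confidence interval at each temperature. Repeated readings from one bottle will not count as independent observations.
6. We will compare the bottle slopes across temperatures by one-way analysis of variance, after inspecting the residuals. The same conversion factor will be applied to every group, so its choice will affect absolute rates but leave their ratios unchanged.

The report will give rates in µM benzene per day, label them as estimates derived from nitrite, and show the biomass allowance separately from variation among bottles.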